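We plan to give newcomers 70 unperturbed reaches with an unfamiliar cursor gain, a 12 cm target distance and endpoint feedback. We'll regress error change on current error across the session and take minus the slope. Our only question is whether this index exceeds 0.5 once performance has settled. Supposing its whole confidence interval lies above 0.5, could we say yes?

You would be merging two phases into one figure, which can mask what either does alone. A biofilm assay does this when a heavy ring of stain at the liquid surface conceals a change on the bottom of the well. In reaching, large errors made while learning the gain drag the rate down, so estimating its settled value calls for steady-state trials.

But that misleads you only if a low reading would change your answer. You need just a lower bound, and an index that clears 0.5 despite a downward pull supports it.

So yes, you could. Fit all 70 trials with an intercept, as planned, and report the interval as evidence that the settled index exceeds 0.5.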